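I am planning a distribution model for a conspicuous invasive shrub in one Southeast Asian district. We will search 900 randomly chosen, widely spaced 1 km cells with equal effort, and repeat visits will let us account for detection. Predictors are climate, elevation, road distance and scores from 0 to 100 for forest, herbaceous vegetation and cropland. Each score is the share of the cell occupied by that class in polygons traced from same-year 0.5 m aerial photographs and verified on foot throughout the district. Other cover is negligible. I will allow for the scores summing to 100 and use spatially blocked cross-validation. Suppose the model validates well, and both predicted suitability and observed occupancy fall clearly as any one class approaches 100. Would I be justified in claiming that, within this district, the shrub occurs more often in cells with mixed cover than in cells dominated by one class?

Your claim depends on a middling score really meaning mixed cover. If the scores expressed a classifier's confidence, a value of 50 might just mark vegetation that was hard to identify. Yours are measured shares of area, traced from same-year photographs and checked on foot. At 0.5 m resolution, even boundary errors of a few metres would barely alter the shares in a kilometre cell. With other cover negligible, a cell that is far from 100 in every class must contain a mixture.

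Could the shrub just be easier to find in those cells? A plant on an open edge is more visible than one deep in forest, but it is conspicuous, effort is equal, and repeat visits let you estimate what was missed, including differences by cover. Poor visibility in forest would also fail to explain the decline in open herbaceous cells. Random selection removes the usual bias towards accessible roadside records.

A fitted curve can bend at its extremes where there are few data, or mislead when one share is varied while the others are impossibly held fixed. You are allowing for the fixed total, though, and observed occupancy falls clearly for all three classes, so the pattern is present in the surveyed cells themselves. Wide spacing among 900 cells and blocked validation make it unlikely that one local infestation is responsible.

Mixed cells may lie closer to roads or at more favourable elevations, and they may simply have more chances to contain a suitable patch. Those possibilities would matter if you were claiming that mixing or edges cause invasion. They would each be an explanation of why the shrub occurs more often in mixed cells, however, and would leave your statement true.

So yes, with those results you would be justified, and I would be confident in the claim as you have worded it, for this district and at the 1 km scale. Go ahead with the design as it stands, and report the occupancy difference with its uncertainty.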